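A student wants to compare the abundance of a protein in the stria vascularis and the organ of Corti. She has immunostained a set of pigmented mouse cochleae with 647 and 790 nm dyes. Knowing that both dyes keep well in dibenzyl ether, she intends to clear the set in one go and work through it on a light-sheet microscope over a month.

**1. Does the durability of her dyes justify this schedule?**

No. After one to two weeks in dibenzyl ether, the stria acquires nonspecific fluorescence in both channels, most consistently at 790 nm. It keeps increasing and can exceed true staining, inflating her later ratios. Because it is local, subtracting adjacent background fails, and random imaging order leaves it in the data.

**2. What should she do instead?**

She can clear each session's batch about three days ahead and image within a week. If everything must be cleared together, she should use ethyl cinnamate, first confirming that her target shows through the extra pigment it leaves. Samples pass through 20, 40, 60, 80 and 100% ethanol for an hour each, fresh 100% overnight, and ethyl cinnamate at least overnight. They then stay dark at room temperature. Rocking is avoided throughout to protect the organ of Corti.

**3. How can she verify her storage limit?**

The timings rest on limited qualitative evidence, so she should store no-primary controls identically and graph regional intensity over time for each channel. A strial rise marks her limit.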